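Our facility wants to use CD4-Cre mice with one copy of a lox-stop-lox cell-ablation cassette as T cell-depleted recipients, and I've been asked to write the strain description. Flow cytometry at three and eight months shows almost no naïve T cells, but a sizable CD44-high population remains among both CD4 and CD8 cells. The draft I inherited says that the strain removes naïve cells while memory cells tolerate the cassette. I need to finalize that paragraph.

Tolerating the cassette would mean that these cells switched it on and lived, and surface staining can't tell me that. More likely, a few precursors never excised the stop sequence, then multiplied in an almost empty animal. That expansion would itself make them CD44-high. It can follow Cre-driven ablation just as it follows a harmful conditional deletion.

I'll sort CD62L+CD44+ cells, CD62L−CD44+ cells, and whatever naïve cells I can recover, from both lineages at both ages. Genomic PCR will distinguish the intact stop sequence from the recombined allele. Thymus DNA can't answer for these populations.

If both products appear, I'll run qPCR for the stop sequence, normalized to an unaffected locus and to Cre-negative mice with one cassette. With a single copy, r = 2^(−ΔΔCt) directly estimates the fraction of unrecombined cells.

If the survivors retain the stop, I'll write that ablation is followed by outgrowth of unrecombined T cells, and warn users that these recipients have T cells of their own. Until I know, the paragraph will say only that CD44-high cells remain.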